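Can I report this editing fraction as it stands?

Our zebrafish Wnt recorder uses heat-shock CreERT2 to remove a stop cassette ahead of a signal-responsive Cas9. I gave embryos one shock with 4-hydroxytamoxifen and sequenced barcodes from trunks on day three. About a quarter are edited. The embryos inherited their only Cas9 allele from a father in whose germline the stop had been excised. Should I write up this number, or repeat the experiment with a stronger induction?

Best answer: Report it. Heat shocks limit editing when cells still need a brief burst of CreERT2 to remove the stop, and that is when many closely spaced pulses in 4-hydroxytamoxifen help. Your embryos inherited an excised allele, so every cell was unlocked from fertilization and further shocks have nothing to remove. Divide edited barcodes by all mapped barcodes for each fish, and state the unmappable fraction alongside. Interpret the result as cumulative recorder activity, subject to the usual pathway-inhibitor control, without treating the shock as the start of recording.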